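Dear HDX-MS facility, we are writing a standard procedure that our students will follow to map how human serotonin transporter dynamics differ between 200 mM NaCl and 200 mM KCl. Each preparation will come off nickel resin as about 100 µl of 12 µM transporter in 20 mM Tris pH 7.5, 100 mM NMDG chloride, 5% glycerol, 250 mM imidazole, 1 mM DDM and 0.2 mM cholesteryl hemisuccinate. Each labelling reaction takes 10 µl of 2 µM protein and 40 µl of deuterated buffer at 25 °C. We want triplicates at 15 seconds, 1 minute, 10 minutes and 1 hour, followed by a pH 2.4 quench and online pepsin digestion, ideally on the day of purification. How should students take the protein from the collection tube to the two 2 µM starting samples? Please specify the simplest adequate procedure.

Direct dilution is the obvious route, since going from 12 to 2 µM allows a sixfold dilution into either salt. The salt concentration can be made up in the diluent. NMDG would fall to about 17 mM and then 3 mM during labelling, which is of little concern for a cation chosen as an inert substitute. Glycerol would fall below 1%, and detergent and cholesteryl hemisuccinate can be maintained in every buffer.

Imidazole, however, would remain at about 42 mM during equilibration and 8 mM during labelling. An adequately buffered quench would cope, and the trap wash would remove it before electrospray, so the data could look excellent. The interpretation would nevertheless depend on imidazole leaving the transporter alone. It is a small aromatic base, partly protonated at pH 7.5, in roughly 20,000-fold excess over a protein that binds aromatic amines. Even weak binding could shift the conformational equilibrium, and equal carryover would not cancel if binding differed between the sodium and potassium states. This is only a risk, but replicates would not expose it. Comparing diluted with desalted protein in both salts would, although simply removing the imidazole takes about fifteen minutes and costs less.

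There is enough material to do so. Twelve reactions require 120 µl at 2 µM per salt, while half a preparation gives about 210 µl at an assumed 70% recovery. Dialysis would jeopardise same-day labelling, size-exclusion chromatography could dilute the sample below 2 µM, and repeated centrifugal concentration risks aggregation and detergent accumulation.

The procedure should therefore specify one spin-desalting step per salt. Students should equilibrate two 0.5 ml, 7 kDa cutoff columns with three washes of 20 mM Tris pH 7.5, 1 mM DDM and 0.2 mM cholesteryl hemisuccinate, containing either 200 mM NaCl or 200 mM KCl. They should load 50 µl of eluate on each, spin as directed, measure absorbance at 280 nm against the matching buffer, and dilute to 2 µM with that buffer. After 30 minutes at 25 °C, labelling can begin in deuterated buffer of the same composition. Confidence that this is adequate is high.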